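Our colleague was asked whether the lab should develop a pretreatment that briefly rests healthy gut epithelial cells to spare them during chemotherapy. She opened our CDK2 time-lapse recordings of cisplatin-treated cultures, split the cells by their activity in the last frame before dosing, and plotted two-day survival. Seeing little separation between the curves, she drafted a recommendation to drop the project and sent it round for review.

The recommendation is premature. Cisplatin may itself have driven many cycling cells into quiescence, so both curves could largely describe protected cells. The lineages that kept cycling are those a pretreatment might rescue, and her plot hides their fate.

She should extend the CDK2 traces past dosing and separate previously quiescent, newly quiescent and continuously cycling lineages, reporting their proportions and survival. She should then test whether p21 knockout, by removing quiescence, increases death beyond vehicle controls. Decide on the project afterward, remembering that two-day survival does not establish regrowth.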